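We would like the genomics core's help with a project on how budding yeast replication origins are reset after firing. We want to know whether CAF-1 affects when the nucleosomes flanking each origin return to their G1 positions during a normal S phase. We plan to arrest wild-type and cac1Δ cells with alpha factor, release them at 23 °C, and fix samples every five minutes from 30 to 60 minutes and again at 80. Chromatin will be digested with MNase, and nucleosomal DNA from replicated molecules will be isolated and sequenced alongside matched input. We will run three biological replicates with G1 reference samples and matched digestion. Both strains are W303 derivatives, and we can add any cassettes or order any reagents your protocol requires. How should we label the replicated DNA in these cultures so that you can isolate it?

Budding yeast has no thymidine kinase and takes up nucleosides poorly, so either of the usual labels, EdU or BrdU, will need a kinase and a transporter. EdU is tempting because clicking on biotin gives a clean capture without denaturing the DNA. But you are measuring timing in a normal S phase, so I care most about whether the label disturbs that timing.

EdU can provoke a damage response and impair cell cycle progression in yeast engineered to incorporate it. Much of the harm comes after the first round of synthesis, which partly reassures me. Still, your cells would be exposed for up to 80 minutes, and cac1Δ cells are already sensitive to DNA damage. I see a risk that the label would affect the mutant more, creating a delay that looks like a role for CAF-1. Matched input would not reveal it, since it comes from the same labelled cells.

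A short pulse would reduce exposure, but origins fire at different times, and I would miss those firing outside it. Holding forks near origins with hydroxyurea would abandon the normal S phase altogether.

BrdU is generally better tolerated. Its apparent drawback is that the antibody needs single-stranded DNA, but by then MNase has already recorded each nucleosome's position in the fragment ends, and ligating adapters before denaturation preserves them. Capture will favour thymidine-rich fragments, though that bias should be shared between strains. I am fairly confident it is the safer choice.

I would therefore integrate the same single-copy HSV-TK and hENT1 cassette into both strains, add BrdU at about 400 µg/mL for the last 30 minutes of arrest, and keep it in the release medium until fixation. We would purify the nucleosomal DNA, ligate adapters, reserve input, then denature and immunoprecipitate, sequencing the G1 references as total nucleosomal DNA. Before the full experiment, check by flow cytometry that each strain moves through S phase similarly with and without BrdU. In the analysis, time each origin's recovery from when its label appears in that strain, so that later firing is not mistaken for slower resetting.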